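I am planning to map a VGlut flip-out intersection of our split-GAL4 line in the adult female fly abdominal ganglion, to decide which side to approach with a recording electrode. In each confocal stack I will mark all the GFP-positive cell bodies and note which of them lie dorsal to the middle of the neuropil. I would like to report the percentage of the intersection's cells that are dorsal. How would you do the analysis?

You can calculate that percentage directly. Flip-out counts become troublesome when they are divided by a parent count obtained in other flies with a direct reporter. For at least one line in your tissue, the three main transmitter intersections together give close to double the parent count, so they cannot simply be read as its parts.

Your denominator is the intersection itself. Every dorsal cell is one of the GFP cells you have already marked in that same stack, so the numerator is contained in the denominator by construction. I would proceed as follows.

1. Dissect females of a consistent age and mating status, and stain for GFP and a neuropil marker such as Bruchpilot.
2. Mount the ganglia with spacers so that they are not flattened. Image their entire depth, making sure that cells on the far side are clearly visible.
3. With the GFP channel hidden, use the neuropil to define the ganglion's anterior boundary and the plane separating dorsal from ventral. Decide beforehand that a cell straddling the plane is assigned by its centre.
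4. Mark each GFP cell body once. Record the dorsal count D and the ventral count V.
5. Calculate 100 × D/(D + V) for each ganglion. The ventral percentage is 100 minus that value.
6. Plot the individual percentages and give their mean, standard deviation and number of females. Include the raw counts, since the number of available cells matters for recording.

This question needs no parent count, additional intersections or transmitter staining. Label the axis "dorsal cells as a percentage of VGlut intersection cells", report the value as you intended, and approach from the side that holds more of them.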